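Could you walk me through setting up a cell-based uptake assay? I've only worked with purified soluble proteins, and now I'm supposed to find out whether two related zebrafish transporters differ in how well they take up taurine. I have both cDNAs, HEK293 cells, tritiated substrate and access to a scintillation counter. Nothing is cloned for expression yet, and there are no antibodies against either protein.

Compare initial uptake rates in transiently transfected cells, corrected for surface expression.

1. Clone both into pcDNA3.1, with and without identical HA tags, to check that tagging preserves activity.
2. Transfect triplicate wells in polylysine-coated 24-well plates. Include empty vector, since HEK293 cells transport taurine themselves.
3. After 48 hours, wash and add HEPES-buffered saline containing 10 µM taurine and 0.5 µCi/mL tracer at 28°C.
4. Sample over 2 to 20 minutes to find the linear range. Stop with three ice-cold washes, lyse in 1% SDS, count and measure protein by BCA.
5. Within that range, test 1 to 500 µM taurine, extending upward if unsaturated. Subtract empty vector and fit Km and Vmax from three independent transfections.
6. Normalize Vmax using surface biotinylation and anti-HA blotting, since poor trafficking can mimic slow transport.

If one barely expresses even in total lysate, try both in a vector with a different 5′ UTR, since a vector can limit one coding sequence more than another.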